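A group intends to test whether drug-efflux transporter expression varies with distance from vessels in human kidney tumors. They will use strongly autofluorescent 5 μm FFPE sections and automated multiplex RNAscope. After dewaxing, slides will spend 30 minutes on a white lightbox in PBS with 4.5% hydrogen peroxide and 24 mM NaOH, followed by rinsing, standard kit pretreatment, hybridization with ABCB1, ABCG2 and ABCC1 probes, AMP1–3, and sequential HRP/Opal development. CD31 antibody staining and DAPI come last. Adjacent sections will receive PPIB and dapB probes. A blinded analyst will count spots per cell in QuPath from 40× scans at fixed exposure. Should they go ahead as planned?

Spots that grow more or less numerous away from CD31-positive vessels would look like regulated transporter expression. Autofluorescent red cells or pigment could mimic that, but bleaching should reduce them and dapB would show what remains. Poor RNA preservation far from vessels could also produce a gradient, which PPIB on adjacent sections should reveal. Fixed exposure and blinded counting leave me little concern about the analyst. CD31 could suffer from the protease step, but missing vessels in a kidney tumor would be obvious.

Now I picture few spots and no gradient. That might be the biology, or the transcripts might have been damaged before the probes arrived. The slides spend half an hour in concentrated, alkaline peroxide under bright light. That treatment suits protein staining, but alkali promotes RNA backbone cleavage, and peroxide with tissue iron generates radicals that attack nucleic acids. The kit's own peroxide step does not reassure me, since it is brief and is not run with added hydroxide. RNAscope tolerates some fragmentation, yet it needs neighboring probe pairs to bind, and FFPE RNA starts out compromised. Modestly expressed transporters could fall below detection while the images look beautifully clean.

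Would PPIB catch this? If its sections are bleached too, a collapse would be visible, but only after the study slides had been treated, and a partial loss would pass for ordinary block aging. If they are not bleached, they would certify RNA that the test sections may no longer contain. Nothing in the plan isolates the effect of the bleach, and I cannot tell its size from the recipe.

They should hold the full run until they have compared bleached and unbleached adjacent sections from two or three blocks, using PPIB and the transporter probes and counting in areas where spots are readable in both. If counts are preserved, they can proceed as written. If counts fall, they should drop the alkaline bleach and handle the background with a quencher applied after development, placing the weakest targets in the longer-wavelength Opal channels.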